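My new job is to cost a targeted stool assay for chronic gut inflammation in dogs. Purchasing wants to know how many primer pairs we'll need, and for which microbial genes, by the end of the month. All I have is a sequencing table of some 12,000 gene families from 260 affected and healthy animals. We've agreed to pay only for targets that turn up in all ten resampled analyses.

Correlated genes can replace one another in a classifier, so accuracy won't tell me whether my order is sound. With unanimity required, SHAP rankings could leave me nothing to buy. I'll instead take mean Gini importance from 20 forests per training split, keep genes above the knee of the ranking, and count those common to all ten. If further pruning leaves a tiny list with excellent AUC, I'll revisit earlier rounds for discarded candidates before quoting. Labs disagree about Gini's edge, so I'll also check both metrics' selection frequencies with the splits held constant.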